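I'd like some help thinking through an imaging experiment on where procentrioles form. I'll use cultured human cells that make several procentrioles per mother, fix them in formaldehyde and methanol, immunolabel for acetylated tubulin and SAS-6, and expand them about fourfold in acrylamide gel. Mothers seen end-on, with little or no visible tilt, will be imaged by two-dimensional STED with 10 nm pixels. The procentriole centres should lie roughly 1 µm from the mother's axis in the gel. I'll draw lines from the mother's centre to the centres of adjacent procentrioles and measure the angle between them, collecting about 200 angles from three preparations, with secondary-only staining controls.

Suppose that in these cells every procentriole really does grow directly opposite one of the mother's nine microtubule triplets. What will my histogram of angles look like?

I'll picture myself as a procentriole starting opposite one triplet. Nine triplets put the available positions 40° apart, so my neighbour is a whole number of those steps away. Do I keep that position until I am measured? I stay engaged with my mother as I grow, then fixation and the gel hold me in place. I might lean, or be pulled slightly during methanol treatment and swelling, but uniform expansion preserves angles.

How much displacement would hide the pattern? At a radius of 1 µm, one step is about 700 nm of arc in the gel. If leaning, distortion and centre-picking together move each procentriole by roughly 50 to 100 nm, the angle between two is uncertain by about 4 to 8°. The peaks would wash out at around 15 to 20°, which needs errors of roughly 200 to 250 nm each. That seems unlikely for well-preserved centrioles. Residual tilt adds little, since even 15° shortens one axis by only about 3% and changes a measured angle by at most about 2°.

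I also wonder whether I have room for a neighbour on the very next triplet. Our centres would be about 170 nm apart before expansion, comparable to a procentriole's width. Crowding could therefore make 40° pairs scarce or push them slightly apart. That mainly affects the first peak, while pairs two or more triplets apart still fit comfortably.

I expect a comb-like histogram, with peaks at multiples of 40° and troughs between them. The 80° and 120° peaks will probably be prominent, with some angles at 160° and a possibly weak 40° peak. Their heights will depend on how many procentrioles each mother carries. About 200 angles in bins of 5 to 10° should show this, and plotting the angles modulo 40° should give one cluster around zero, wrapping round to 40°.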